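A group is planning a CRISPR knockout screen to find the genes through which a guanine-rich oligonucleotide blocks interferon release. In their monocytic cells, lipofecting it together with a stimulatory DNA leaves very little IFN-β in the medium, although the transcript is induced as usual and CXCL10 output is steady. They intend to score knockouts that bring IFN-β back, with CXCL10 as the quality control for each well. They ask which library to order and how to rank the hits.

The design depends on what the knockouts must reverse. Approximately,

secreted protein = mRNA × translation per message × fraction surviving and released.

With mRNA unchanged, one of the last two factors has fallen, assuming a sound assay. Steady CXCL10 seems to clear translation, but each transcript has its own rate. G-rich DNA can shut down most monocyte translation while CXCL10 escapes, so that quality control could pass dying cells.

The translation term therefore needs measuring first. Compare untreated cells with stimulated cells given either the oligonucleotide or an equal mass of a version whose terminal guanines are thymines. Include viability and several batches, since some also reduce interferon mRNA and CXCL10.

Translated messages carry ribosomes and sediment faster, which makes polysome profiling the central experiment. Around eight hours after transfection, add 100 µg/ml cycloheximide, resolve cytosolic lysate through 10–50% sucrose and trace absorbance at 254 nm. Shrinking polysomes reveal a global shutdown.

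Take about four fractions and spike each equally with foreign RNA before extraction and RT-qPCR. Target and spike share losses, so their ratio cancels recovery:

q = 2^(Ct_spike − Ct_target), and share = q / Σq across fractions.

Escape appears as endogenous CXCL10 shifting heavier while IFNB1 shifts lighter. Lacking gradients, give 1 µg/ml puromycin for ten minutes near six hours and immunoblot against total protein, which supplies only the global rate.

Next, test retention in lysates with a brefeldin A control, and delivery with separately complexed DNAs. Add cycloheximide at staggered times, where parallel cytokine losses argue against earlier CXCL10 production. Normal translation redirects attention to secretion, stability and assay interference.

Finally, the equation shows that extra mRNA can mimic rescue, as caspase inhibition can. If shutdown is confirmed, choose a broad library, because the sensor is unknown, and rank hits by restored puromycin incorporation, checking mRNA and viability alongside.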